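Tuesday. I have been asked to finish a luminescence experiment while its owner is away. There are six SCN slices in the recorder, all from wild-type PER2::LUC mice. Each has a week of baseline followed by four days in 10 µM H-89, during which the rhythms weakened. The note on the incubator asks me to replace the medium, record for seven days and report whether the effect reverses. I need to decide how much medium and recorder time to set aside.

Does one change give a fair answer? It would fall short with Bmal1-null slices, which usually stay arrhythmic after prolonged H-89 until they get a second washout. Mine are all wild type, though, and that tissue recovers immediately once the drug is removed. I can follow the note as written. I'll move each insert, including any vehicle controls, into warm, drug-free medium with luciferin and book one week. Then I'll subtract the drift, check for repeated peaks about 24 hours apart, and compare each slice with its own baseline.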